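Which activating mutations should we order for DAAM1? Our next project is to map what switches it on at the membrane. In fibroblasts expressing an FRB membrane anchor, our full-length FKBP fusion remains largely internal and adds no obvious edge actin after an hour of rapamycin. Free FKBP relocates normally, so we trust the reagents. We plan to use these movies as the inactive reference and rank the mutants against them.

Hold the order until you have a reference in which DAAM1 actually reaches the membrane. Yours is probably trapped on actin, and the full-length protein can shift actin to the edge without an activating mutation once it is delivered. Your ranking could therefore reward mutants that merely escape the cytoskeleton more easily.

Redo the wild-type measurement by treating with 1 µM rapamycin and 500 nM latrunculin A, which releases the formin for capture. Collect a frame every minute. When micron-sized actin nodes and membrane DAAM1 are both visible, typically after 15–20 minutes, remove the latrunculin with three quick changes of warm medium containing 1 µM rapamycin. Keep recording from that moment for tens of minutes, or you will miss early regrowth.

Include a pulse and washout lacking rapamycin, which should rebuild the internal network. Successful recruitment should instead enrich edge actin at the center's expense. The evidence for this is still modest, so verify it in your fibroblasts.

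If you still need mutants, compare their effects on recovery at similar membrane levels, and include an assembly-defective version to test whether DAAM1's own activity is responsible.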